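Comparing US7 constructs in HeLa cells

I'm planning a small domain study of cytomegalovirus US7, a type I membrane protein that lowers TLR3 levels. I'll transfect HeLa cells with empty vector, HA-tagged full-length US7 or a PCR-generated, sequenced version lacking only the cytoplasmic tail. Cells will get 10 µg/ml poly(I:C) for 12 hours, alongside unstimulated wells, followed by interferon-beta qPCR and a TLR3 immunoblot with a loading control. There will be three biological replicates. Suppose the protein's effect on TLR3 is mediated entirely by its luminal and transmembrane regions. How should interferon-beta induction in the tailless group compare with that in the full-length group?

If the luminal and transmembrane regions do all the work on TLR3, the tailless protein keeps everything it needs. So I want to know what else could differ between the two groups.

My first thought is the amount of correctly placed protein. Removing a tail can alter stability or trafficking, and that wouldn't cancel against empty vector or a loading control. But the membrane anchor remains, and the supposition already excludes a tail-dependent targeting step needed for activity. The deletion would have to reduce expression enough to make US7 limiting, which I wouldn't predict with strong transient expression. An HA blot of the same lysates would show it, provided both constructs carry the tag.

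Next I wonder how much of the interferon signal US7 can reach. Untransfected cells still respond, and any poly(I:C) entering the cytosol can activate MDA5 or RIG-I independently of TLR3. Do those contributions really cancel? They add to the signal, so they compress the apparent inhibition, but with matched DNA amounts and similar transfection they should add about equally to both groups. They would undermine the comparison only if they swamped the TLR3 response. Adding poly(I:C) to the medium favours the endosomal route, and the comparison of full-length US7 with empty vector will show how much suppression is measurable.

I therefore expect interferon-beta induction in the tailless group to be about the same as in the full-length group, with both below empty vector and both showing a similar fall in TLR3. Suppression will probably be partial. Provided full-length US7 clearly lowers the response, that match would indicate that the tail is dispensable for this effect.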